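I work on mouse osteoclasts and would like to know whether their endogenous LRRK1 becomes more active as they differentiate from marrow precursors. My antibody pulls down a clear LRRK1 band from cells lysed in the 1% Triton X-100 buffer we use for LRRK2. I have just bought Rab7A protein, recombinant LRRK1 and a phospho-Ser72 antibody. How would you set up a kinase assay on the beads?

Change the lysis detergent to 0.3% CHAPS. LRRK1 captured from Triton lysates has low activity despite good recovery, so your clear band could conceal a serious underestimate. CHAPS keeps activity closer to that of recombinant enzyme, as does 1% digitonin at greater expense. Support for this is slim and comes from overexpressed protein in human cells, so make your first run a pilot with matched dishes in CHAPS and Triton.

1. Make 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. Add fresh 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.
2. For a stimulated control, serum-starve spare cultures overnight, if they tolerate it, and give 160 nM PMA for 30 minutes.
3. Lyse on ice for 10–20 minutes in about 0.5 mL per 10 cm dish. Clear at 11,000–21,000 × g for 10 minutes at 4 °C.
4. Capture LRRK1 with your antibody on beads. Start with 1 mg of lysate for two hours in the cold, and scale up if needed.
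5. Wash twice in HEPES buffer containing 500 mM NaCl, once with 150 mM NaCl, and once in kinase buffer, all without Triton.
6. Add 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Run recombinant LRRK1 as a benchmark, with control IgG beads and, if available, kinase-inactive LRRK1 for background.
7. Blot for phospho-Ser72, total Rab7A and LRRK1. Compare detergents, and then differentiation stages, by (phospho-Rab7A / total Rab7A) / LRRK1 signal.

Your Triton buffer is still suitable for blotting the cells' own phospho-Rab7A. CHAPS and digitonin release roughly half as much Rab7A, so never compare those raw bands between buffers.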